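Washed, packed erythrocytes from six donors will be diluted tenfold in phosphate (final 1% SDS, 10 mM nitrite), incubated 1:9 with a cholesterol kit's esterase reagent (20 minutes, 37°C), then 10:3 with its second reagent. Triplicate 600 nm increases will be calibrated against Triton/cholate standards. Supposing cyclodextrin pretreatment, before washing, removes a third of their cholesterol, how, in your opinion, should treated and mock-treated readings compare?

In this type of kit, esterase first releases any esterified cholesterol. The second reagent starts the oxidase reaction, whose peroxide is used by peroxidase to form a blue dye. Erythrocyte cholesterol is almost entirely unesterified, and SDS dissolves the membranes to make it accessible. Packed cells contain roughly 3 mM cholesterol, so the overall 130-fold dilution leaves about 25 µM, enough to measure.

The main question is whether haemoglobin, at roughly 2.5 g/L in the final mixture, distorts the comparison. It absorbs at 600 nm and would matter if its colour changed during the reaction or it diverted much of the peroxide. However, SDS and nitrite convert it beforehand to a stable, denatured ferric form, and SDS also inactivates catalase. Its background is therefore removed by taking the absorbance increase, with the usual correction for the second reagent's volume. Both groups contain essentially the same haemoglobin, so a modest proportional loss of colour relative to the standards would cancel in their ratio. SDS itself falls below 0.1% before colour develops, and washing removes the cyclodextrin together with the cholesterol it extracted.

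For equal packed-cell volumes, treated samples should therefore read about two-thirds of their mock-treated counterparts. For example, a mock value of 3.0 mmol per litre of cells should fall to about 2.0. Average the triplicates and report the treated-to-mock ratios for the six donors.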